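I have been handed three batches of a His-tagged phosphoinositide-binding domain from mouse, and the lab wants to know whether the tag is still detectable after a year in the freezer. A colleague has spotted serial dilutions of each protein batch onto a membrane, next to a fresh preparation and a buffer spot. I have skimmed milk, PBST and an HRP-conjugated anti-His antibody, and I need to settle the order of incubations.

Spots and a lipid-binding domain remind me that blocking first can weaken binding to spotted lipids, possibly because bulky blockers cover their tiny head groups. For those membranes, I would add the test protein and fresh blocker together. Here, though, the spots are the protein itself, and an antibody will detect its tag. There are no lipid head groups to hide, so this is an ordinary dot blot. I will block in 5% milk for an hour, incubate with antibody, wash, and compare the batches in one unsaturated exposure.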